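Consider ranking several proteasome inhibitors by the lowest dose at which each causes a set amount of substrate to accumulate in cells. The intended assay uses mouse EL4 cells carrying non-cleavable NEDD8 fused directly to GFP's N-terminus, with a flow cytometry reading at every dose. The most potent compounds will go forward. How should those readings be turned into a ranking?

Write fluorescence as F = A + bP, where A is background, P is reporter protein and b is brightness per unit of protein. Subtracting the vehicle reading gives ΔF = bΔP.

If the smallest detectable shift is d, accumulation is visible only when ΔP exceeds d/b. For this direct fusion in EL4, b is about one fifth that of a well-behaved GFP reporter, so about five times as much protein must accumulate. Proteasome inhibitors therefore give only slight shifts, and rescaling curves cannot recover responses lost in noise.

It follows that we should raise b. A SIINFEKL spacer at the junction does so under ubiquitination blockade, while leaving basal degradation fast.

It also follows that b can be measured as ΔF/ΔP. Compare 10 µM MLN7243 with DMSO at 3 h, taking ΔF from flow and ΔP from a linear-range GFP blot of the same samples. Do likewise for a known fluorescent, unstable GFP degraded through ubiquitination. Similar b values, with intact fusion accumulating, justify flow. A severalfold deficit or extensive cleavage calls for another junction.

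That test does not show that the spacer helps under proteasome inhibition. Rank the compounds by intact protein for now, and blot apparent negatives after any switch to flow.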